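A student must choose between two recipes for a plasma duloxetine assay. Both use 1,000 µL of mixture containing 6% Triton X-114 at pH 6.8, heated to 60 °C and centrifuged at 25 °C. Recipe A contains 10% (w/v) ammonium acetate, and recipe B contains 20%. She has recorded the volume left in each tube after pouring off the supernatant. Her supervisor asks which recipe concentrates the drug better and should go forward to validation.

The usual approach is to divide the starting volume by the residue volume and choose the larger result. Its flaw is that recipe B's residue may contain a whole aqueous layer as well as the extract.

**Question 1. Why might the comparison be unfair?**

At 10% salt, the surfactant normally settles at the bottom. At 20%, it can settle between two aqueous layers, and pouring leaves the lower one behind. The recorded volume is then Vs + Vlower, the surfactant plus that lower liquid. If each were hypothetically 90 µL, B would appear to concentrate about 5.6-fold when its theoretical factor was about 11-fold. Repeating the same procedure would simply reproduce the error.

**Question 2. How should she obtain comparable figures?**

She should make fresh tubes, count the layers, and find the viscous phase in each. Looking matters because the evidence for this layer order is narrow. She should decant and measure the top liquid, Vupper. In any tube with three layers, she must then insert a microsyringe to the bottom and slowly remove and measure Vlower. After another spin to check for residual water, she can measure Vs and dilute with ethanol.

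Her phase ratio is Vs/(Vupper + Vlower). Her theoretical preconcentration, stated relative to the whole mixture, is 1,000 µL/Vs. Dividing this by the ethanol dilution factor accounts for the final dilution.

**Question 3. Which recipe should go forward?**

Volumes alone cannot decide. She should compare spikes made before and after extraction for recovery, test the removed liquids for duloxetine, and evaluate matrix effects separately. If A recovers enough drug, its simpler handling makes it preferable, since doubling the salt is likely to bring only a modest gain. Otherwise, because duloxetine is basic, she should first try A near pH 10 and inspect the layers again.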